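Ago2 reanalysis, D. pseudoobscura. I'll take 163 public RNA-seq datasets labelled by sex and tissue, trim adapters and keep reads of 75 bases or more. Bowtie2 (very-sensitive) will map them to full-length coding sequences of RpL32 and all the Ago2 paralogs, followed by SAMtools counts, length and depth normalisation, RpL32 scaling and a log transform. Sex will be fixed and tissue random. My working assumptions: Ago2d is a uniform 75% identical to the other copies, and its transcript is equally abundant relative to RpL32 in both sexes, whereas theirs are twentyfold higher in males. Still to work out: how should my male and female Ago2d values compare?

With the other paralogs twentyfold higher in males, even modest cross-mapping could give Ago2d a false male bias, so the question is whether their reads can land on it.

At a uniform 75% identity, a 75-base read from another copy has roughly 19 mismatches against Ago2d. Bowtie2's default end-to-end threshold allows about seven high-quality mismatches at that length, and longer reads face the same proportional limit. The very-sensitive preset searches harder without relaxing that threshold. Each read's true source is also in the reference and will match almost perfectly, so it will win. Uniform divergence leaves no conserved stretch where the copies could tie. Misassignment will therefore be negligible, even with the male excess.

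My male and female Ago2d values should be about equal after RpL32 scaling. Length and library depth cancel or act as constants in that ratio, so I expect a male-to-female ratio near one and a sex coefficient near zero. The other paralogs should show their twentyfold bias, about 4.3 log2 units. The pipeline can run as planned.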